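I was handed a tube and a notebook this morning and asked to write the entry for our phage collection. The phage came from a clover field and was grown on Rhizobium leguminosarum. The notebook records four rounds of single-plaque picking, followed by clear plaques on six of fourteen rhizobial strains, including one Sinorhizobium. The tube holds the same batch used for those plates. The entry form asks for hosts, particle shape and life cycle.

Each positive in this notebook arose because something in the tube multiplied on a lawn. I cannot tell whether it was the same thing each time. Four picks sound reassuring, but unrelated phages can stay together through repeated picking. The Sinorhizobium result might belong to a companion, and a lytic companion could conceal a temperate phage too.

Fortunately, I have the assayed batch. I will get it sequenced, assemble without a reference, and account for every well-covered contig, watching for mixed bases as well. I will also book the electron microscope and plot capsid widths and full tail lengths from many intact particles before taking any means.

If I get two genomes and two clearly separated tail lengths, I can tentatively pair them, since the ratio of tape measure gene lengths should approximate the tail ratio. I would then try separating them on different hosts and recheck each.

Either way, I want genome-specific PCR on plaques from all six strains, with uninfected lawn beside them. For today, my draft will say, "The lysate formed plaques on six strains. Its purity has not been independently confirmed."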